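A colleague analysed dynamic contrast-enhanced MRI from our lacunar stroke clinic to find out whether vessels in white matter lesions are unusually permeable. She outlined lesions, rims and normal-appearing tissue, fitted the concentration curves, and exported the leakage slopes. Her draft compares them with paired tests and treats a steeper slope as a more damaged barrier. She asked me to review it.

The draft overreads the Patlak slope, which reflects permeability multiplied by vessel surface. Export the intercept, plasma volume (vp), and report it by region. Check its direction in lesions and rims, since findings vary between labs. Then fit a repeated-measures model of slope on region, with and without vp, and show both sets of contrasts with confidence intervals. A persisting increase suggests greater permeability. If it disappears, do not declare the barrier intact: vp is not surface, and lesions may contain fewer, wider vessels with more plasma per unit surface.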